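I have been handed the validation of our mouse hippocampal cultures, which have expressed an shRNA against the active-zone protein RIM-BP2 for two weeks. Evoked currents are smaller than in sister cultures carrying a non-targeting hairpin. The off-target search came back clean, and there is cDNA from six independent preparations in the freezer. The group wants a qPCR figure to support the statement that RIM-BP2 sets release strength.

My first thought is to order one primer pair, but that would only tell me whether the target fell. Two weeks is long enough for other release genes to follow it. In fly motor neurons, silencing Rbp can roughly halve unc-13 mRNA and deplete its protein almost as much as direct targeting does. That evidence is narrow and may not carry over to mice, so I need to check our cells. A sequence search cannot predict coordinated regulation.

I will make Unc13a, Rims1, Cacna1a and Cacna1b primary readouts alongside Rimbp2. For each, I will calculate E^(control Ct − knockdown Ct), with E the amplification factor per cycle, and divide by the geometric mean of that quantity for two stable references. I should check that six preparations can resolve a 30–50% drop, because I can only call a partner preserved if its confidence interval excludes meaningful loss.

If one falls, I will confirm it by synaptic staining, repeat with a non-overlapping hairpin and report a combined perturbation. Crediting RIM-BP2 alone would have to wait until we restore that partner.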